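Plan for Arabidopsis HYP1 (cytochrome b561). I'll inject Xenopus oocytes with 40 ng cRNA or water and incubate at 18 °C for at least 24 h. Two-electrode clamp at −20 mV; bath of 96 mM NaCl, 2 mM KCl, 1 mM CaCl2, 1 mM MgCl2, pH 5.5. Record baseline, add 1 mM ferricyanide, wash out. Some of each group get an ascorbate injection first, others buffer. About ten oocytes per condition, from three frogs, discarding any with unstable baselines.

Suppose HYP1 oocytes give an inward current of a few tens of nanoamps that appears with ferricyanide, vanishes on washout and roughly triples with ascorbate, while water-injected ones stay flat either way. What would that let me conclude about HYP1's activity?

Let's draw what the amplifier sees, which is net charge crossing the membrane. Electrons moving from cytosolic ascorbate to external ferricyanide register as inward current, so the sign fits. But protons or sodium entering, or chloride leaving, would have the same sign.

Could we be watching ions instead? At pH 5.5 there is a strong inward proton gradient, and expressing a foreign protein can wake up endogenous channels. A standing leak, though, would sit in the baseline. To mimic our result, a conductance would have to depend on HYP1, open with an impermeant oxidant outside, close on washout and grow with a reductant inside. That is a lot to ask of a channel, whereas it is exactly what we expect from a two-heme cytochrome b561. Some proton movement might accompany turnover and alter the charge per electron, but it is unlikely to replace electron transfer as the explanation.

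What if HYP1 did nothing? Ferricyanide might shift the reference electrode potential, engage a native reductase or react with ascorbate leaking from the injection wound. Those effects should also appear in water-injected oocytes, especially the ascorbate-loaded ones, and these stay flat. Oxidation of leaked ascorbate in the bath would not itself carry charge across the membrane. Tens of nanoamps is small, but readily resolved on a stable baseline, and the current without added ascorbate is reasonably explained by the oocyte's own reductants.

So we can conclude that HYP1 supports electrogenic electron transport across the plasma membrane, reducing external ferricyanide, with cytosolic ascorbate very likely serving as the donor. The tripling suggests that donor supply was limiting in unsupplemented oocytes. A heme-ligand mutant would further tie the current to HYP1's own hemes. We would not yet know its natural acceptor in the plant, for which ferric chelates and copper would be sensible next tests.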